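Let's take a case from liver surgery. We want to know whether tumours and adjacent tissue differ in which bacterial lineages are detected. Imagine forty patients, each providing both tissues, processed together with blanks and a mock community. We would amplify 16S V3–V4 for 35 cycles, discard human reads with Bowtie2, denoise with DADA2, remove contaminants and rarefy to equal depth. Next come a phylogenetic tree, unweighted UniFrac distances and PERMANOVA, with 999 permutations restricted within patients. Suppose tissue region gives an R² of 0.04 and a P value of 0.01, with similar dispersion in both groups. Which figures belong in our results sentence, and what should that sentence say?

Your question concerns which lineages are detected, so the first thing to check is whether the distance measures that. Bray–Curtis or weighted UniFrac might give another result, but they emphasise abundance. Unweighted UniFrac compares the presence and absence of phylogenetic branches, which is what you asked about. Disagreement with another metric wouldn't overturn it.

Liver also has little bacterial DNA, so after 35 cycles stray sequences could influence a presence-based measure. To create this result, however, they would have to differ systematically between tissues within patients. Joint processing, blanks, removal of human and contaminant reads, and equal depth address the main routes, and nothing described suggests a remaining bias. Your permutations respect the pairing, and similar dispersions argue against unequal spread as the explanation.

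Report both R² and P, with the sample size, metric and permutation scheme. I would write: “In 40 patients with paired samples, the bacterial lineages detected differed modestly between tumour and adjacent liver, with tissue region explaining 4% of the total variation in community composition (unweighted UniFrac; PERMANOVA, R² = 0.04, P = 0.01, 999 permutations restricted within patients), and dispersion was similar between tissues.” Use the number of complete pairs remaining after rarefaction if any were lost.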